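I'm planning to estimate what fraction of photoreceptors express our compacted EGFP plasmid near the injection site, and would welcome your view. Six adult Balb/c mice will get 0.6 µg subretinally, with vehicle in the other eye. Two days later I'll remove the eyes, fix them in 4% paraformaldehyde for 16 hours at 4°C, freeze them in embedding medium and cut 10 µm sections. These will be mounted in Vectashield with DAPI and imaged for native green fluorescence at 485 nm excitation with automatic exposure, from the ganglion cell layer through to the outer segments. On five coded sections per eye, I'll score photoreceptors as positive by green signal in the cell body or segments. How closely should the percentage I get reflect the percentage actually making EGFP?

Consider what a photoreceptor goes through. The injection lifts it off the pigment epithelium and may damage its outer segment. It then has two days to take up plasmid and accumulate what may be a modest amount of EGFP, mainly in its inner segment and the thin rim of cytoplasm around its nucleus. Next it spends 16 hours in formaldehyde, which dims some EGFP while adding fluorescent adducts. Its inner segment already contains mitochondrial flavins, and its outer segment contains retinoid-derived fluorophores, so both can glow green under 485 nm light whether or not it received plasmid.

That background would matter little if you counted only bright cell bodies against a fixed threshold. But your rule accepts green segments, where background is strong and can readily match modest expression. Automatic exposure then brightens negative fields until they too look green. In a 10 µm section, the overlapping segments also cannot reliably be assigned to individual nuclei, so a continuous glowing band can make nearly every cell seem positive. Coding the sections will not prevent this.

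Your percentage is therefore likely to overestimate expression, possibly greatly, and I expect vehicle eyes to score positive too. Subtracting their percentage will not repair images taken at different exposures. Use one fixed exposure, set the threshold from vehicle injection sites, and count only positive cell bodies against DAPI nuclei in the outer nuclear layer. Shorten fixation to roughly two hours and confirm with anti-GFP staining in far red, which will also recover weak expressers hidden by the background.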